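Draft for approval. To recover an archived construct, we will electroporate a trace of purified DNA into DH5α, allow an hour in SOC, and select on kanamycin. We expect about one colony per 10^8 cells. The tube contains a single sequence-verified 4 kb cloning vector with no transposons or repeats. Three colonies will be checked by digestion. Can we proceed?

Comments. A marker arriving rarely in just one strain recalls a problem with low-frequency matings. There, selection can recover fusions or transpositions among the donor's plasmids, and the recipient may determine which are seen. Experience varies between laboratories and the reason is unknown, so check for it in such matings.

That problem requires alternative products. Your tube supplies no partner plasmid or mobile element, and the vector needs no rearrangement to enter or replicate. Colonies will be few simply because DNA is scarce, so one strain is enough.

1. Electroporate, recover and plate as drafted.
2. Digest minipreps from three colonies.
3. Freeze a clone that matches the map.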